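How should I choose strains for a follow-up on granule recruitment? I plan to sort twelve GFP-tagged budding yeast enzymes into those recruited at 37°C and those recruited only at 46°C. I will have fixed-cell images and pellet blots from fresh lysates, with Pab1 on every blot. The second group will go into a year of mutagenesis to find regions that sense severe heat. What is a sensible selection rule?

The usual rule picks proteins enriched in native pellets at 46°C but not at 37°C, and it could send you hunting for a threshold that does not exist. Tpk3-GFP passes that rule, yet fixed cells show at least as many foci at 37°C, and crosslinking gives pellet enrichment there. Pab1 enrichment offers no warning. Whether your enzymes do likewise needs checking before you make mutants.

Split stressed and unstressed cultures into native and crosslinked portions. For crosslinking, use 1% (v/v) formaldehyde after stress, chill in ice water for 1 hour, and stop with 0.1 M glycine. Wash, lyse, clear at 2,000 × g and pellet at 10,000 × g, allowing 10 minutes per spin at 4°C. Compare pellet-to-supernatant ratios against matching unstressed controls, with Pyk1 remaining soluble.

Two negative pellets do not exclude foci, and fixation might create some. Image stressed and unstressed cells alive at their treatment temperatures, then fix and reimage without changing settings. Set aside candidates whose preparations disagree, and prioritise those with induced live foci at 46°C and none at 37°C.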